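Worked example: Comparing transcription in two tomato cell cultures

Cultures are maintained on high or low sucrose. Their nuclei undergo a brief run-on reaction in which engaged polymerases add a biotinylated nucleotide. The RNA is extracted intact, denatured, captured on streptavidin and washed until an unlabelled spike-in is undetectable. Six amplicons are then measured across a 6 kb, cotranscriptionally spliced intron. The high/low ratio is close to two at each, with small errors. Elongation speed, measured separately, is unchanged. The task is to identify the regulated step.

Interpretation starts with which molecules reach the assay. In washed chromatin preparations, excised introns may remain alongside growing transcripts. If they decay slowly, their 3'-weighted signal can erase the nascent gradient and hide a splicing change. Here, capture requires a nucleotide added by an engaged polymerase. Previously excised introns receive no label, and denaturation and washing remove them. The ordinary nascent analysis therefore applies.

At steady state, with little termination inside the intron, the signal at position x is

S(x) = F[(L − x)/v + 1/ks],

where F is productive initiation rate, L is intron length, v is elongation speed and ks is processing rate. The wait for processing makes up a growing share of the signal toward the 3' end. Faster splicing would consequently bend the high/low ratio downward there, while slower splicing would bend it upward. Initiation multiplies all positions equally.

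Normalize for input and recovery, plot each replicate's ratio against position, and confirm that the slope is tightly bounded around zero. Then average across amplicons. In this example, high sucrose roughly doubles productive initiation, with no detectable change in splicing.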